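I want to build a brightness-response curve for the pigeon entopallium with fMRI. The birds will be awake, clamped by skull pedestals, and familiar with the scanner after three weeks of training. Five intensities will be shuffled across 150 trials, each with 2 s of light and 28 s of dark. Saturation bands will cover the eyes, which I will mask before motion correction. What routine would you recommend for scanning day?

Artifacts from those large, moving eyes are the usual concern, and your bands and mask already address them.

What your schedule lacks is anything that matters to the subject. Once an animal feels safe, long monotony invites sleep, and the stimulus delivered is no longer the stimulus seen. Your well-trained pigeons are likely to meet many lights with their lids shut. That would probably flatten the curve, by an unknown amount, and you could conclude that the entopallium cares little about brightness.

Practical experience favours making each light worth staying awake for, so begin the routine the evening before by removing water, with ethical approval. In the magnet, leave the lower jaw free and present about 0.2 ml at the beak tip for 1 s of each light, requiring no response. Keep the sip identical at all intensities, and return the drinkers afterward. Drinking barely moves a rigidly clamped head. Rewarded cues do recruit other sensory and limbic areas, and your curve will describe light with water, but that is no reason to ban the sip. Record jaw movements with a piezoelectric sensor, locate the entopallium from the first run, and build the curve from that tissue in the remaining runs.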